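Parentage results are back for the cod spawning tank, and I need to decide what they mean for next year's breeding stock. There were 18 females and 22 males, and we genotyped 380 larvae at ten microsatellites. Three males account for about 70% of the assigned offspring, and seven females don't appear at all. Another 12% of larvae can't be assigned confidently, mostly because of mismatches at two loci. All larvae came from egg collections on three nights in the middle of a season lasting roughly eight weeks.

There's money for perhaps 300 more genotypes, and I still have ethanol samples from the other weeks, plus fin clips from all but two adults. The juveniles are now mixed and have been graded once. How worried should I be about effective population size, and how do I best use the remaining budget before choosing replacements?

Be concerned, but don't choose replacements from these results. They suggest roughly 10 to 15 effective breeders, but cod spawn in batches, so three nights probably exaggerate the skew and miss females that spawned at other times. What matters is the parentage of the surviving juveniles.

1. Fix the assignments first. Check the two loci for null alleles and scoring errors, then rerun without them. Use COLONY to allow for the two unsampled adults, and clip those fish if you can.
2. Spend about 240 genotypes on PIT-tagged replacement candidates, drawn from every remaining size grade, since grading can favour particular families. Wait until they are big enough to tag, so that each genotype identifies a fish you can keep.
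3. Reserve about 60 for repeats and extra candidates. The ethanol samples are only worth running if you need to decide which adults to retain or which weeks to collect eggs.
4. Select as evenly as possible across parents, capping the three dominant males' offspring, and avoid mating full or half sibs.

An effective size of 12 adds about 4% inbreeding per generation. Even equal contributions from all 40 adults would leave you short of the usual minimum target of 50, so plan to add unrelated fish. Next season, keep eggs from every week and strip-spawn the missing parents.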